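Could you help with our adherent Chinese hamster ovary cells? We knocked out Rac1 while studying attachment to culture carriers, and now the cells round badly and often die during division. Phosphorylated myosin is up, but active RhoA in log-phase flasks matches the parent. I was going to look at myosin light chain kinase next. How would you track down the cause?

Your cells fail at division, yet you measured flasks in which only a minority were about to divide. Losing Rac1 can drive RhoA up during G2 alone, so your result leaves RhoA in play. That pattern has limited support outside kidney cells, so test it directly in yours.

Grow both lines to matching subconfluent density in constant serum. Give each a vehicle flask, a double thymidine flask for G1/S, and, most importantly, an RO-3306 flask for G2. Try about 9 µM for 16–20 hours, then adjust to the shortest exposure giving similar DNA profiles without death.

Make cold lysates right at the end of the arrest, because released mutants may enter mitosis well ahead of the parent. G2 samples should contain abundant cyclin B1 and little phospho-histone H3. At equal protein, compare the lines within each condition for active RhoA, total RhoA and the ratio of phosphorylated to total myosin light chain. Run three independent experiments.

If a G2 excess appears, ask whether Y-27632 restores rounding in unsynchronized cells, since arrest can itself disturb signaling.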